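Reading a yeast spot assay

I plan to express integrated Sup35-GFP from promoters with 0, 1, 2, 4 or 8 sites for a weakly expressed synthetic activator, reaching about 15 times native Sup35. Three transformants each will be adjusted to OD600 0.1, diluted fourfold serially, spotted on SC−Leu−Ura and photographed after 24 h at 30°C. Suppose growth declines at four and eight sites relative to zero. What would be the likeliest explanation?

Let's start with what changes along the series. The medium, dilution and incubation are shared, and so is the activator. It could tie up transcription machinery, but it is weakly expressed and present in the zero-site strain too, and eight extra binding sites are a negligible sink for general factors. That leaves us mainly with the protein being made.

Could the cost of making it, GFP included, slow growth? If we take native Sup35 as several tens of thousands of molecules per cell, fifteen times that in fusion protein is roughly one to a few percent of cellular protein. We would expect a growth cost of similar size. Over roughly twelve doublings, a 3% slowdown leaves about 20% fewer cells, which is hard to see in a spot. Shifting the pattern by one fourfold dilution takes a slowdown nearer 15 to 20%. Burden could contribute to a faint difference, but it is a poor explanation for a clear one, and GFP itself is generally well tolerated at this level.

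Now we ask what extra Sup35 does. It is a translation termination factor that binds Sup45, and its prion domain aggregates more readily as concentration rises. Excess fusion can draw native Sup35 and Sup45 into assemblies, depleting the cell of essential termination activity. That gives us a direct route to a growth defect above a threshold dose. The host's prion status affects where that threshold lies, with [PSI+] cells especially sensitive, but it is shared across the series.

So our likeliest explanation is dose-dependent toxicity from Sup35 overexpression, with four and eight sites exceeding what the cells tolerate. Aggregation and sequestration of termination factors are the probable mechanism, although the spots alone do not establish that. If we wanted to pursue it, we could look for fluorescent foci and for rescue by extra Sup45.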